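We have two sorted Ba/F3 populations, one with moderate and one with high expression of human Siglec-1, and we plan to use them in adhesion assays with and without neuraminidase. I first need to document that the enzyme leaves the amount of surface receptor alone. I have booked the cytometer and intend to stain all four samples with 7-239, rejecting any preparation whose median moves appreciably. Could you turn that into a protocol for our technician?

Make clone 7D2 your acceptance test, or you may discard perfectly good preparations. On untreated cells, nearby sialic acids occupy Siglec-1 and reduce labeling by 7-239, even though it binds in the low nanomolar range. The enzyme relieves this masking, so you should expect that median to move. Staining by 7D2 shifts only slightly. You could not predict this from a datasheet, since both are ligand-blocking antibodies against the terminal domain.

Have your technician do the following for each population.

1. Incubate one aliquot for one hour at 37 °C with Clostridium perfringens neuraminidase at 0.4 U/ml, alongside a matched aliquot in buffer.
2. Wash both, and proceed once a sample shows weaker MAL-II lectin staining after digestion.
3. Choose antibody concentrations by titrating on digested and undigested cells. Apparent saturation of undigested cells can still leave receptors unlabeled.
4. Prepare a 7D2 tube, a 7-239 tube and background controls from each aliqot. Never pool the probes, as one can change how another binds.
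5. Work out R = (digested median − its background) / (buffer median − its background) for each antibody.
6. Record R for 7D2 as the approximate change in abundance. Record R for 7-239 divided by R for 7D2 as a relative, uncalibrated measure of unmasking.
7. Confirm that digestion increases GM3 liposome binding and that blocking Siglec-1 stops the liposomes from binding.

Accept preparations in which 7D2 is nearly unchanged, even if 7-239 is distinctly brighter. If both are much brighter, resolve the question with surface biotinylation followed by an immunoblot. Later, avoid expressing adhesion per unit of 7-239 signal, because doing so would hide some of the enzyme's effect.

These clones have been characterized this way in only one cell background, so set your tolerances from your own repeats. The two populations may shift by different amounts, and one with little masking may not shift at all.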